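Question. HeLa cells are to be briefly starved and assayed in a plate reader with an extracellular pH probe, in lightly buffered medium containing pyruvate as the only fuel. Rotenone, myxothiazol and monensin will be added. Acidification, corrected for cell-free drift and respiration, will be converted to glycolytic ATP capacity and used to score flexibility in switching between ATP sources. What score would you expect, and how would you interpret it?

Model answer. The method defines glycolysis as whatever signal remains after known contributions have been removed. A quantity defined in that way inherits every contribution that nobody thought to remove, and the distortion is greatest when the true amount is near zero. Total sulfur on a thiol-treated coating over gold misleads for a comparable reason: sulfur attached to the underlying metal is counted as attached to the coating.

These cells have no added sugar, so their glycolytic capacity, and hence their flexibility, should be almost nil. Any other acidification that depends on treated cells will escape the blank, however, and suggest that they can switch pathways.

I would therefore suspect a score above zero. Sugar-free MCF7 cells under these drugs show about 15–18% of the capacity measured with glucose, enough to give them nearly a third of full flexibility on paper. The source is unresolved, and a different line and instrument need their own estimate.

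I would run pyruvate-only, glutamine-only and glucose wells side by side, matching starvation, additions and timing and using each medium's own buffering power. The ratio of sugar-free to glucose capacity gives the local floor. I would then score flexibility with and without that floor, as a sensitivity check, and would not take a positive score as evidence that pyruvate supports glycolysis.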